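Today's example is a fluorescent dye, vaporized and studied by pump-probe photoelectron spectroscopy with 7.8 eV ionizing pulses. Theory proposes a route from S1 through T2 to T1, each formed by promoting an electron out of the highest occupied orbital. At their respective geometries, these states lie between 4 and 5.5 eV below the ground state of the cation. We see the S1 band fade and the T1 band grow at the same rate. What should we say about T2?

You probably want to say that it empties faster than it fills. Before agreeing, I ask when that answer would fail. It fails when an intermediate holds population but the probe cannot ionize it efficiently. Ionization usually takes the promoted electron and leaves the hole alone, so a deep hole points to a high cation state. Be especially alert to a triplet that has no low-lying singlet partner.

Now look at our holes. They are all in the highest occupied orbital. Take away the excited electron from any of the three states and you get the ground cation. The outgoing electron carries the probe energy minus the gap, which is at least 7.8 minus 5.5, or 2.3 eV. All three states are well within reach, and we have no reason to seek a more energetic source.

So do the usual thing. Fit the two bands with sequential kinetics, folding in the instrument response. Their matching decay and rise support transfer without an appreciable wait. Unless its band overlaps another, T2 is short-lived if it takes part at all. Your first answer was reasonable.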